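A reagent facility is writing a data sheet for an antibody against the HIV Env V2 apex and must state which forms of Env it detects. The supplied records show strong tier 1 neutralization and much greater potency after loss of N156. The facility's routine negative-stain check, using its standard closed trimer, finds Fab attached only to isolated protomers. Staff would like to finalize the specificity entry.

Test a stabilized trimer carrying N156Q before writing "monomer-specific" or "disrupts trimers."

To see why, consider that a visible Fab-trimer complex requires both assembly and an accessible epitope. Closed Env supplies assembly, but adjacent protomers cover parts of V2. Detached protomers supply access alone. An antibody against those surfaces would give the observed images even if it never split a trimer.

Occluded-open Env meets both conditions, because its protomers swing outward while remaining joined. Since the N156 glycan steadies the closed apex, deleting it should favor this state, and the potency gain hints that this antibody benefits. Previously missing complexes may then become easy to see.

Loosening the apex can also weaken PGT145 binding and increase non-native particles. It follows that PGT145 binding must be measured before that antibody is used for purification, with 2G12 as an alternative if recognized. After size exclusion, establish by EM that the mutant alone is intact. Then add Fab to both mutant and parent.

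Bound mutant trimers would justify listing assembled Env as a target. The approach has little validation, so follow a negative result with another strain.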